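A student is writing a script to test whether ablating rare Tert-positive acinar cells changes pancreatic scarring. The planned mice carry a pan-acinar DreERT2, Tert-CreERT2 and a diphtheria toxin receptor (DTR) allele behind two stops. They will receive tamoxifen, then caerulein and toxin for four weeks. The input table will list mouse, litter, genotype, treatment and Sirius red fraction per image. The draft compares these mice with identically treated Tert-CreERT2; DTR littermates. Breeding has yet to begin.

**Question 1. What could the draft comparison contain besides the effect of losing Tert-positive cells?**

It could contain scarring associated with the broad driver and DTR alone. In the Alb-DreERT2/p16-CreERT2 liver system, mice with Dre and DTR acquire very mild fibrosis in zones 1 and 2 over four weeks of CCl4, tamoxifen and toxin, regardless of Cre. Perhaps the last stop lets some receptor through, or perhaps Dre occasionally cuts that stop out too. Should the pancreas respond similarly, the script would report this collagen as an ablation effect. With so few target cells, even a faint background could matter.

**Question 2. What data and code would reveal it?**

Run a few Dre; DTR littermates through the complete tamoxifen and caerulein schedule, half with toxin and half with vehicle, beside toxin-treated mice without Dre. Score coded slides, adding a region column for intralobular, interlobular and periductal tissue. Average the images to one value per mouse per region, then compute two differences in group means, with confidence intervals:

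`background = dre_dtr_toxin - no_dre_toxin`

`toxin_part = dre_dtr_toxin - dre_dtr_vehicle`

Plot the individual mice too, as a small pilot gives wide intervals. If `background` approaches the expected ablation effect and `toxin_part` is positive, try less toxin, then recheck fibrosis and target-cell clearance before the main study.

**Question 3. Which group should be the reference in the final model?**

If the carriers show extra scar, try Dre; DTR mice given tamoxifen and toxin first. They are also the best bet when only one control is affordable, since a background present in both groups would be expected to subtract out. For each region, in R:

`d$group <- relevel(factor(d$group), ref = "dre_dtr_toxin")`

`fit <- lm(red_fraction ~ group + factor(litter), data = d)`

Report the ablation coefficient and its interval. A fuller design adds Cre; DTR mice and double-driver mice without DTR, all treated identically, as secondary comparisons. Code cannot supply a missing genotype, so the student should put Dre; DTR littermates in the breeding request now.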